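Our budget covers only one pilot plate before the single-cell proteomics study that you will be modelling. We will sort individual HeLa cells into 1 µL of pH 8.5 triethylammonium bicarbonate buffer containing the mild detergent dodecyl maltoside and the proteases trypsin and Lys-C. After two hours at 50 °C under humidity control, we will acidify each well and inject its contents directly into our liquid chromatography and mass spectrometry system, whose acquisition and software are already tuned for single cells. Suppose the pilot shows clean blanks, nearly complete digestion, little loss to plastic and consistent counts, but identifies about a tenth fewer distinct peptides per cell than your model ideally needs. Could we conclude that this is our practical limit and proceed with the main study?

The peptide count comes from spectra matched to sequences, so a peptide must be released, reach the instrument and have a mass the software expects. Where might a tenth go missing? Acquisition and software are already tuned, so I expect little gain there. Nearly complete digestion and low loss to plastic likewise leave little to recover with more enzyme or different wells.

Do consistent counts show that everything available is being seen? They cannot, since a chemical class missed in every well would give equally consistent numbers. Looking at the recipe, I find buffer, detergent and proteases, but no reducing or alkylating agent. What happens to cysteine? Existing disulfides remain, and at pH 8.5 a substantial share of free cysteine is thiolate, which can oxidise during two warm hours in a tiny droplet exposed to air. The cell's own glutathione is diluted several hundred thousandfold and offers no protection. Linked peptides escape ordinary searches, and digestion statistics calculated from identified peptides would not reveal them.

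Is that class large enough to matter? Cysteine makes up about two percent of residues, so the chance that a peptide of twelve residues contains one is one minus 0.98 to the twelfth power, roughly a fifth. Going from ninety to a hundred requires an eleven percent gain. If those peptides are mostly missing now, recovering half would about cover it.

Would recovering them require a cleanup that loses more than it gains? A low concentration of the reductant TCEP is compatible with direct injection, and acidification slows reoxidation. It could impair the proteases, however, so the net benefit needs measuring.

I would not call this the practical limit yet. I think cysteine peptides are probably being lost, though results from adding a reductant differ between laboratories, and I am less sure that recovery will close the whole gap. Split the one pilot plate between the present recipe and the same recipe with dilute TCEP, compare total and cysteine peptide counts, and take the better version into the main study.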